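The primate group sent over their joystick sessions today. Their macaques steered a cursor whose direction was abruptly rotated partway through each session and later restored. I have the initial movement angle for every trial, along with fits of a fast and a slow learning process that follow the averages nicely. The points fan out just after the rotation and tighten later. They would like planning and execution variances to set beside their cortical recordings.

The fanning coincides with the fast state's peak. Constant variances could therefore inflate execution noise and understate planning noise, so I will fit fast planning variance as s² + κ²x_f², where x_f is the fast state. Error-dependent execution noise also widens scatter, and AIC separates these weakly. I will subtract the noise-free trajectory and compare residual lag-one autocovariance, in 21-trial moving windows, with simulations of each model. An early rise indicates persistent planning noise, while a dip indicates corrected execution noise. The evidence is modest and human, so macaques need this check.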